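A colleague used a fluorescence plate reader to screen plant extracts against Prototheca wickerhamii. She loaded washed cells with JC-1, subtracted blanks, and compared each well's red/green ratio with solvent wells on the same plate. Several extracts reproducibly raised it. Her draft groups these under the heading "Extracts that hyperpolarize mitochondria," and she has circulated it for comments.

The heading goes beyond the data. CCCP, a depolarizer, can also increase this ratio in P. wickerhamii. That finding is narrow and comes from cytometry, but changing instruments does not validate the dye. She should rerun the extracts with identically stained CCCP wells and examine those first. Unless their corrected ratio falls clearly below the solvent ratio, her hits indicate at most possible mitochondrial perturbation, and calling them depolarizers would be equally unfounded. "Extracts that increase the JC-1 ratio" is the appropriate heading until that control passes and a second validated probe agrees.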